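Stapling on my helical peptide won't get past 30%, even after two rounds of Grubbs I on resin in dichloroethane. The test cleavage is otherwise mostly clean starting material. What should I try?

Switch to Hoveyda-Grubbs II and heat it. Try 20 mol% in dry, degassed dichloroethane at 50 °C for two hours, then repeat with fresh catalyst, letting ethylene escape under nitrogen. Clean starting material suggests a stalled catalyst or inaccessible alkenes, and warmth with a sturdier catalyst helps both. Use 10 to 20 mg of resin per trial, and watch for products 14 Da light, which signal alkene isomerization.

Make sure the N-terminus is still Fmoc-protected or acetylated, since free amines poison ruthenium. Wash out DMF and piperidine thoroughly with dichloromethane beforehand.

If conversion barely moves, aggregation is the next suspect, especially if the later couplings were difficult. Wash with 0.4 M lithium chloride in DMF, rinse well and retry. If you have to resynthesize, use a PEG-based resin at around 0.2 mmol/g and staple soon after the second olefinic residue goes on, then finish the chain.

Check the geometry before remaking anything: the usual pairs are two S5 residues at i and i+4, or R8 and S5 at i and i+7. An intervening proline or bulky protecting groups can hinder closure, in which case moving the staple is the best fallback.

A persistent 30% may still give you enough for a first assay, as stapled and open peptides often separate by preparative HPLC.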